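Golgi-Cox staining is meant to reveal the shapes of neurons by soaking brain in metal salts for weeks. If the tissue is thawed, unfixed and warm, however, its enzymes digest it during the soak, and far fewer neurons appear.

Overnight dialysis is meant simply to exchange a protein's buffer. Yet without a reducing agent, concentrated oxygen-bound haemoglobin can emerge unable to bind its partner, probably damaged by reactive oxygen. Both procedures give an overlooked reaction time to proceed.

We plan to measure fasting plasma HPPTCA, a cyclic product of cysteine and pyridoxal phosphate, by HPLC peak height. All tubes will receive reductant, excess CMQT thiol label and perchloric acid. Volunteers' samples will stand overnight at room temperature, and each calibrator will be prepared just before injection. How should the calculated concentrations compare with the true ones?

Only the volunteers' samples get a long interval with their reactants together.

- The interval, like the soak or dialysis, is the night on the bench.
- The continuing process, like digestion or probable oxidation, is reaction with unused CMQT.
- The consequence differs, since this reaction is known to build the desired signal.

The fresh calibrators will therefore be underdeveloped. Their shallow slope will make the volunteers' concentrations come out much too high.

Here it is the fresh tubes that need correcting. HPPTCA is labelled slowly once acid is added, probably as its ring opens, and its peak reaches full height after about five hours. It stays there for at least 48 hours, and cysteine is barely affected throughout. Prepare 1–100 µM calibrators in pooled plasma alongside the samples, allow everything at least five hours in acid at room temperature, and inject both on the plateau.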